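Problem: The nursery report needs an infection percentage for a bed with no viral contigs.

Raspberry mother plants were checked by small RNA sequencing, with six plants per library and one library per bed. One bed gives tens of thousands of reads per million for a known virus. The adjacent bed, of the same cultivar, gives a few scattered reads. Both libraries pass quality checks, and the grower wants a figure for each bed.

The usual shortcut divides the strong signal by six, argues that one infected plant would have been obvious, and enters zero. This assumes similar small RNA yields from all infected plants. Yields depend on silencing activity and virus abundance, and can differ by orders of magnitude, so all six neighbours could be infected.

To fix this, check both pools by RT-PCR alongside positive and negative controls, and verify bands by sequencing. For either pool that amplifies, test all six plants and enter the positive fraction with a binomial interval. Leave both percentages blank meanwhile.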